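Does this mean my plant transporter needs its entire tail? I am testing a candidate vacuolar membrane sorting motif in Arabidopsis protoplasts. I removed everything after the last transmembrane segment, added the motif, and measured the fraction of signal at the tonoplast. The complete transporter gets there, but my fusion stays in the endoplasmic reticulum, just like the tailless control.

You cannot tell yet. Check whether you deleted a lysine or arginine just after the helix. Such residues help anchor its cytoplasmic end, and losing them can trap a protein whose motif works. Restore the nearest one, both with and without the motif, and compare these with your two existing truncations. If only the combination leaves the endoplasmic reticulum, the junction probably masked the motif, although escape alone does not prove tonoplast targeting. The evidence comes from one animal receptor, so treat this as a quick control before blaming the whole tail.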